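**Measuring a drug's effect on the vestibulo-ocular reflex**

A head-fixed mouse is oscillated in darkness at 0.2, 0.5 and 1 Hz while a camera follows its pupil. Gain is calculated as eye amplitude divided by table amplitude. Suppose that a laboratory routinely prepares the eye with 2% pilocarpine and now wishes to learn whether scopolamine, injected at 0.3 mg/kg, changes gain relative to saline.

Gains obtained with the routine preparation could mix a real drug effect with tracking error. Within minutes, scopolamine occupies the sphincter receptors on which pilocarpine acts, leaving the pupil too large for an hour and a half or longer. A stronger muscarinic drop faces the same blockade.

The remedy is to reduce noradrenergic drive to the dilator as well, by supplementing pilocarpine with brimonidine 0.2%/timolol 0.5%. Both go into the recorded eye in all sessions, baseline and saline included, to avoid confounding drops with treatment.

Support for this practice is experiential, so pilot it under scopolamine in darkness. Provisionally, give 1–2 μL of brimonidine/timolol at injection and an equal volume of pilocarpine at minute 5, removing any surplus. Record from about minute 20 and finish by minute 90, matching times across groups. Use the lowest effective dose and calibrate for pupil diameter.

Brimonidine sedation can depress gain, so monitor alertness and temperature and compare both drop regimens in saline mice. If tracking is sound, do not discard low values, since scopolamine itself can roughly halve gain.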